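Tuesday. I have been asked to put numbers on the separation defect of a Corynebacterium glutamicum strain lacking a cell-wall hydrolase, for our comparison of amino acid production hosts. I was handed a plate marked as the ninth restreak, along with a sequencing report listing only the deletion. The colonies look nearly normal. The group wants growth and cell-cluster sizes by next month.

Nine restreaks bothers me. Amidase mutants can outgrow much of their slowness and chaining in about five, with nothing showing in the genome. That is only known qualitatively, in another species, so I need my own comparison. I will find stocks frozen at isolation or rebuild several independent mutants, freezing and scoring them at once, however feeble. Then I will take them and the parent to passage nine and examine early and late stocks together, watching the largest clusters. If the defect fades, I will report both passages and use the earliest as my estimate.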